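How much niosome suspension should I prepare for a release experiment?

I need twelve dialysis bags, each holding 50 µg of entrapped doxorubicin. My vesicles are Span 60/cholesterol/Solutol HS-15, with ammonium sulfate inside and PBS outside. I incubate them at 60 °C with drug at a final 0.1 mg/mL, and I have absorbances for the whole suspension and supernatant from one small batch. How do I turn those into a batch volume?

Divide the 600 µg you need by 100 µg/mL times the entrapped fraction, which is 1 − supernatant concentration/total concentration. However, change your loading conditions before fixing that fraction, or you will probably scale up a poor yield.

Heating helps drug cross rigid phospholipid membranes. Yours admit it at room temperature, and 60 °C seems to dissipate their gradient. PBS also costs you about half the entrapment measured in pH 9 Tris.

Exchange a fresh portion into 0.1 M Tris, pH 9.0, just before use. Combine nine volumes with one volume of 1 mg/mL doxorubicin in saline, and leave it unheated in the dark for about an hour. Save some whole suspension and pellet the remainder at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, then read against matched standards at 482 nm. Spin drug without vesicles too, since alkaline precipitation would inflate your answer.

Budgeting for half the drug to load gives 12 mL, plus handling losses. Remove free drug and reassay before filling the bags, or it will look like burst release. Some uptake occurs without any gradient, so avoid assuming that everything released came from the core.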